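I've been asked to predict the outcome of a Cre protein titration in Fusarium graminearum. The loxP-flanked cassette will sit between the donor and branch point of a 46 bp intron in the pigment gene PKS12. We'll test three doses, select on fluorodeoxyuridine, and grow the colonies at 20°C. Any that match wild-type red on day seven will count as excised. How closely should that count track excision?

The assay assumes that removing an obstacle gives back the original, although a remnant stays inside a very small working part. A part with little room to spare may perform badly with extra material in it. Successful repairs then look incomplete and get counted as failures.

My remnant is loxP, which takes this intron from 46 bp to at least 80. It probably hampers splicing, perhaps by forming a hairpin, though that is untested. I expect true excisants to colour late and look pale, so we would underestimate Cre's activity.

Keeping the donor, branch point and acceptor doesn't make a short intron safe. The cassette abolishes colour just as well from about 7 bp upstream of the start codon, where the scar can leave pigmentation nearly normal. I'll propose that site, with no bases deleted and no start codon added.

Other labs' experience is mixed, so I'll check before titrating. I'll identify several excisants by PCR, grow them from equal inocula beside the wild type and disrupted parent, and use their onset and intensity to set the scoring day and threshold.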